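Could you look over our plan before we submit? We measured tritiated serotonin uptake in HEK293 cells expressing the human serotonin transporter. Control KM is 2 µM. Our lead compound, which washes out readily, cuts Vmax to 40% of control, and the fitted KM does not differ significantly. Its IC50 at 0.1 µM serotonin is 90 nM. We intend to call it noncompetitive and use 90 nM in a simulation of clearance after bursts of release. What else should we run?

Measure potency at high serotonin before fixing that parameter. Cycling transporters accumulate facing inward, so a compound favoring that conformation could be around threefold more potent during a burst. An imprecise KM easily conceals this preference.

1. On the same day, collect complete inhibition curves at 0.1, 2 and 10 µM serotonin. Use initial rates and the preincubation from your saturation assay. This experiment matters most.

2. Calculate IC50(0.1 µM)/IC50(10 µM) with confidence limits. Expect about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. Values in between suggest mixed binding.

3. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic and Kiu are the apparent constants at rest and at saturation. Give the simulation this relationship.

4. Revisit your KM interval. The predicted ratio to control is 0.4 + 0.6 × Kiu/Kic. If the interval covers both that value and 1, your saturation data cannot separate the mechanisms.

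If you must submit now, say "apparently noncompetitive" and note that IC50 may drop severalfold as serotonin rises.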